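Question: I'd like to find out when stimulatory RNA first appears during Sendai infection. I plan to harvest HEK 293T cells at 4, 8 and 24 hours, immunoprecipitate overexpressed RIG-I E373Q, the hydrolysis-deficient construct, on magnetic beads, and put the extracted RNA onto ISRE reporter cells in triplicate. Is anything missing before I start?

Best answer: Consider what else your bait will meet. It is in finite supply, it has lost its means of letting go, and your target is a small minority of what it can bind. An abundant partner can then soak up the supply before a rare one gets any.

Enzymologists meet something similar when they add too much purified oxygenase to a lysate. The excess probably ties up scarce helper proteins, and a perfectly good enzyme looks dead.

In your cells, host RNA, especially 28S rRNA, probably ties up the mutant. Every time point could look negative with plenty of viral ligand present, and you would conclude that it appears late or never.

RNA recovered with E373Q from infected cells is essentially non-stimulatory. A roughly threefold higher yield might suggest that a third of the activity per nanogram survives, but you should expect background. Run the time course with wild-type RIG-I. If you want bait that cannot signal, use the ATP-binding mutant K270I, whose RNA is about as active as wild type's. Start at 250 ng per well in 24-well plates, include an RNA-binding mutant for background, and measure viral RNA in the input and pulldown at each harvest.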